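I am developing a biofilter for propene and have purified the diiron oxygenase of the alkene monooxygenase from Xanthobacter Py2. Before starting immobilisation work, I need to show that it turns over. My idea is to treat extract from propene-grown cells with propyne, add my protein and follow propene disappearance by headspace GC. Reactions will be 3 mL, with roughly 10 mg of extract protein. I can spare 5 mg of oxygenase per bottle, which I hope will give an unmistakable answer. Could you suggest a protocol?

Centre the experiment on 1 mg per bottle. Your oxygenase must borrow reductase, ferredoxin and coupling protein from the extract, and a surplus can lower the overall rate, probably by tying up partners in incomplete complexes. Even 2.5 mg might give no recovery, so a flat trace at 5 mg would not tell you whether the protein works.

1. Assay the extract's protein content and put the same 10 mg in every bottle.
2. Set the starting oxygenase mass at 0.1 times the extract protein mass, and bracket it by testing 0.25, 0.5, 1 and 2 mg. This matters most, because the ratio comes from limited experience with isoprene monooxygenase and your optimum may differ.
3. Inactivate the extract for 15 minutes at pH 7 under 1% propyne, with 5 mM each of NADH and DTT. Replace the headspace before your protein goes in.
4. Include a buffer blank, inactivated extract alone and mock-treated extract, which together confirm that the treatment worked. Give another mock-treated bottle 2 mg of oxygenase. If it slows down, your preparation is inhibitory at that dose.
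5. Try about 200 ppmv propene, equilibrate at 30 °C and initiate with NADH. Take headspace samples at 3-minute intervals for 15 minutes.
6. Subtract the inactivated extract's rate from each restored rate and divide by the milligrams of oxygenase added. Report this as apparent specific activity, using only the range where doubling the dose about doubles the net rate.

Should nothing recover, reduce the dose further or supply purified ferredoxin and coupling protein, each equimolar with the oxygenase. Raising those partners together with it is also the way to seek a larger signal. Continue using extract for the reductase, since a replacement can pass electrons to ferredoxin and still fail to drive catalysis. Then check that the small γ subunit is present and that there are two irons per αβγ unit.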